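A yeast biologist would naturally assume that a nearly normal mutant lacks nothing important. Yet in strains storing only steryl ester fat, loss of the droplet-building protein seipin looks minor at 30°C and striking at 37°C, probably partly because warmth increases fat content. Light workloads can disguise faulty machinery.

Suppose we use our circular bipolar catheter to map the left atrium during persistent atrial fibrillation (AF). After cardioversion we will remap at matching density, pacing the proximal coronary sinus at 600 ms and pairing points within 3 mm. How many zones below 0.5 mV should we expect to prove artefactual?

The repeat lightens the workload, allowing marginal performers to pass. Slow pacing resembles growth at 30°C, and rate-sensitive muscle the mutant, so suspect an overcount of artefacts. With omnipolar AF maps, about nine in ten missing zones return at 250 ms. Our fraction may be smaller, since colliding wavefronts further depress bipolar voltage.

A slow map alone cannot supply the answer, so proceed as follows.

1. Map at 600 ms, then 250 ms, with unchanged site and settings.
2. Require 1:1 capture, and pause if blood pressure drops.
3. Record AF zones as fixed if low at 600 ms, functional if low only at 250 ms, and otherwise unconfirmed.
4. Without a fast map, record vanished zones as indeterminate.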